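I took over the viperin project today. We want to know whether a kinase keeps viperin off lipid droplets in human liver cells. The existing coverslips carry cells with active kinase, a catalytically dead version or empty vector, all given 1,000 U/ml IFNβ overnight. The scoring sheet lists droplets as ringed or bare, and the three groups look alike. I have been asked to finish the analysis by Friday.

A quick verdict of "no effect" would mistake an unchanged count for unchanged loading. A droplet could lose most of its viperin and keep a visible ring. This much interferon might also make so much viperin that a working kinase barely dents it, so remeasuring the old coverslips cannot settle a negative.

I need a dose curve first. I'll run threefold IFNβ dilutions on vector cells, down to where the signal disappears, and follow both total viperin and droplet loading. I can't borrow a threshold from another cytokine or cell type.

Then I'll compare all three constructs at the weakest dependable dose, another on the slope, and 1,000 U/ml, checking that viperin expression matches. A neutral lipid dye will pick the droplets. With exposure fixed and no clipped pixels, I'll measure rim intensity minus background on 20–40 droplets per condition in each repeat.

Dimming that needs the active enzyme and fades as interferon rises would point to masking. For Friday, I can only say that the ringed fraction was similar at one high dose.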